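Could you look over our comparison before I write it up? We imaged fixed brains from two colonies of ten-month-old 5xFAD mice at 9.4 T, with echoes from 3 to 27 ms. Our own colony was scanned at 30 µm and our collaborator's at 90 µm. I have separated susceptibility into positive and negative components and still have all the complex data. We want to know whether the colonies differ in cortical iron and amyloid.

A quick comparison could give your collaborator's mice more iron and less amyloid even if the colonies were identical. In such cortex, DECOMPOSE-QSM returns higher mean paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|) at 90 µm than at 30 µm. The two do not shrink together.

1. Denoise the complex data and retain echoes from about 3 to 15 ms.
2. Crop your colony's k-space to 45, 60 and 90 µm, preserving the field of view.
3. Rerun unwrapping, background removal, per-echo inversion and decomposition on every dataset, with kernels of equal physical size. This matters most, because smoothing finished maps misses reconstruction bias.
4. Mask out vessels and artifacts, then chart cortical net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) by voxel size.
5. Compare the colonies only at 90 µm.

Detect plaques on DCS and divide their volume by cortical volume, but expect 90 µm to lose over half the loading and nearly all the counts. These trends have limited support, so size the bias from your own curves and confirm differences with amyloid and ferritin staining.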